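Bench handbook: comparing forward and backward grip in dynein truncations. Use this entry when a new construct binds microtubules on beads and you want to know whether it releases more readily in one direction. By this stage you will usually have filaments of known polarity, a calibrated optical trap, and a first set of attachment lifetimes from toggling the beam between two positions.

1. Repeat the measurement with slow ramps on the same batch. Toggling loads the bond abruptly and can create a directional bias that no filtering of lifetimes repairs.
2. Leave the beam still and run the stage back and forth at 110 nm/s with 0.05 pN/nm stiffness. This gives a gentle 5.5 pN/s.
3. Reject binding that precedes the bead's return to center, because the analysis assumes an unloaded start.
4. Fit force against time over each final 200 ms to get r(F), because compliance reduces the loading rate.
5. Convert each direction's rupture density p and surviving fraction S into k(F) = r(F)p(F)/S(F), so that both assays yield comparable rates.
6. Bootstrap the curves and apply a Kolmogorov–Smirnov test to the two sets of forces, to judge sampling noise.
7. Run the full motor domain without nucleotide, to prove that you can detect real asymmetry.
8. Overlay both assays by direction, and keep toggling only where they agree. Otherwise, record the result as protocol dependent and try slower rise times, since the loading spike remains an unproven explanation.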